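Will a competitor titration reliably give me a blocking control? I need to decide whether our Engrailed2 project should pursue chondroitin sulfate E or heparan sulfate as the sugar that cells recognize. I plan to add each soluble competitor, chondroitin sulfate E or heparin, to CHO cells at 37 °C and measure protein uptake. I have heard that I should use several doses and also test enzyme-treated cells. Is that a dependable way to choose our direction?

Yes, provided the enzyme comparison decides dependence. Low-dose long-chain heparin raises one cationic protein's measured uptake up to fivefold in CHO cells at 37 °C, while high doses block it. Chondroitin sulfate E also moves it both ways. Another cationic peptide is inhibited even by little heparin, so mixing ratios cannot guide you. Titrate each competitor from zero and keep a dose that inhibits. That alone won't identify the cell's own sugar. Compare untreated cells with heparinase-treated and chondroitinase-treated cells, without competitor, and pursue whichever sugar's removal lowers uptake.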